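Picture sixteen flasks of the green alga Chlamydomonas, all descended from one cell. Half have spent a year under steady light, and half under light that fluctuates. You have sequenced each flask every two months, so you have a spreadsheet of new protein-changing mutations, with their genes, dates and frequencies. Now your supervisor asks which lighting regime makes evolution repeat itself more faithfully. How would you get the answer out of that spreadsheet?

A quick answer from pooled gene lists could mistake extra fleeting mutations for less repeatable lasting change. Jaccard similarity is intersection over union, and a blip private to one flask feeds only the union. Blips can clear your frequency threshold, and correcting for chance barely moves the score. So do the comparison twice. First use everything. Then keep only mutations seen on at least two dates in the same flask, and remake your gene lists. Show both answers. If the gap closes, and the lower-scoring regime had more blip-only genes, blips probably made the gap.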